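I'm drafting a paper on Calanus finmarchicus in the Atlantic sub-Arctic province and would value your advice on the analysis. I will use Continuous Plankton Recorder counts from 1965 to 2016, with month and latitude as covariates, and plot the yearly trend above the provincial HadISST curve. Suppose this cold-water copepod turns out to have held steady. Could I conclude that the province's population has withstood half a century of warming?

Your counts come from shipping routes, whereas your temperature curve comes from the whole province. In the sub-Arctic, those two sets of locations have different temperature trends, and month and latitude covariates do not remove the difference. Sampled water can show no warming, or even cooling, as the province heats up. Steady counts from such water would say little about withstanding warming.

Here is what I would do.

1. Pull the monthly 1° HadISST values matching your samples.
2. Separately, pull all provincial cell-months for 1965–2016.
3. Fit both sets as temperature = month effect + a × (latitude − mean latitude) + b × (year − 1965) + Normal error.
4. Compare the two values of b with their 95% intervals. Similar seasonal cycles or latitude gradients are no substitute for matching year slopes.

You could keep the regional rate if the slopes agreed, but I expect a gap, possibly as large as the warming itself. Your abundance trend is not necessarily biased in that event. Write that Calanus held steady in the samples, give both temperature slopes, and drop the claim of province-wide resilience.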